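An exposure that is strong enough, or lasts long enough, can damage the cells on which a measurement relies. The damage is then easily recorded as the effect under study.

In cultured rat sensory neurons, a fragment that dislodges the protein AKAP9 from the Golgi serves well in brief experiments. Over days it lowers survival, possibly by building up there. Dying neurons extend no axons, so the block to regrowth looks greater than it is.

In the mouse cerebellum, interneurons near an injected viral vector soon glow with the calcium indicator D3cpv. They can degenerate within two weeks, from an unknown cause, so the standard three-week wait misses them. In both cases, early success says little about later health.

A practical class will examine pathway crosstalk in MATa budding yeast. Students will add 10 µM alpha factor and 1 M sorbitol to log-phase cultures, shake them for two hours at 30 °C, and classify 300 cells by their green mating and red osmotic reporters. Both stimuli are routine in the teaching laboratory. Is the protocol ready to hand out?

Match the parts.

| Part | Sensory neurons | Interneurons | Yeast |
|---|---|---|---|
| Exposure | Fragment | Vector and indicator | Two stimuli together |
| False comfort | Works briefly | Bright early | Each is routine |
| Error | Inflated block | Missed responses | Apparent either-or signalling |

The protocol needs revising. This pairing kills about one cell in three, and dead yeast can appear red while making no green. Students would wrongly infer that the pathways exclude each other.

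Imaging earlier helps with the neurons, but yeast reporters need time to develop, so change the osmolyte. For reasons still unknown, only about 6% die with pheromone in 0.75 M KCl. Mix culture 1:1 with normal-strength medium containing 1.5 M KCl and 20 µM alpha factor. Have students count deaths in the combined treatment using 0.01% methylene blue, report that fraction, and classify only survivors.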